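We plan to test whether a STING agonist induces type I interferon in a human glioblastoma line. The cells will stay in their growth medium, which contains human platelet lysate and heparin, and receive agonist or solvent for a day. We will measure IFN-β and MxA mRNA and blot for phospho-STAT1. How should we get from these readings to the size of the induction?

Start with what makes up a reading. Let R be the resting signal, M the contribution of the medium, and A whatever the agonist adds in that medium. Solvent wells give R + M, so:

Fold induction = (R + M + A) / (R + M).

This describes induction from rest only when M is negligible. In DBTRG-05MG glioblastoma cells, platelet lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation without any stimulus, even at 2.5% lysate. At 5%, IFN-β and MxA transcripts also rise. Suspect the same in your culture.

Dividing by solvent sets R + M to one, concealing the shift. Subtracting M is no sure repair, since A might change too: activated cells could be primed to overreact. The place to reduce M is therefore the culture itself.

If your stock has grown in lysate, compare its unstimulated signals in the usual medium and in 10% fetal bovine serum (FBS) against FBS cultures never exposed to lysate. Run both agonist and solvent wells in 10% FBS without lysate or heparin, preferably from that unexposed stock.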